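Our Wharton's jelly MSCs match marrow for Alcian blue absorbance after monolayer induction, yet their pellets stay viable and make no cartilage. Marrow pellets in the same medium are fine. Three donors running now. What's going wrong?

Most likely nothing is wrong with your technique, and these cells are simply poor cartilage formers under standard induction. That is common for Wharton's jelly MSCs, and three failed donors beside good marrow pellets fits it well. The monolayer match is misleading because their blue can lie inside the cells, and absorbance cannot tell that from the deposited matrix cartilage needs. Alcian blue also binds many proteoglycans, plus hyaluronan at pH 2.5, which cord cells make plentifully. Raw absorbance also rises with cell number, and they tend to outgrow marrow cells.

Not every cord line need behave this way, so first look at unextracted wells stained at pH 1, using brightfield and phase contrast at 20× and avoiding dense clumps. Intracellular blue follows cell bodies and leaves the gaps clear, while matrix extends between and beyond them. Count only extracellular stain above uninduced controls.

The next possibility is that they need a stronger signal than marrow does. Try adding 100 ng/mL BMP-2 or BMP-6 to 10 ng/mL TGF-β3, using early passage cells expanded with 1 to 5 ng/mL FGF-2, though any rescue may be partial. Less likely, they make GAG but fail to retain it. DMMB on spent medium and digested pellets will show that, and longer culture or a hydrogel is then worth trying, provided they express cartilage genes.

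Back up the microscopy with qPCR for COL2A1 and ACAN in induced and uninduced cells from both sources, using stored material if you have it. If cord COL2A1 stays far below marrow, the blue was never evidence of cartilage. Compare expression relative to reference genes, since a large fold change from almost nothing can look impressive.

I'd then allow one rescue experiment with all three donors, with and without BMP, and marrow alongside. Use 200,000 to 250,000 cells per pellet for 28 days, taking three pellets per condition for GAG/DNA and two for safranin O and collagen II. Look at them at 48 hours, because loose aggregates suggest they are failing as early as condensation.

If collagen II is still absent, stop screening cord donors and use marrow or synovial MSCs for making cartilage. If the project depends on cord, report the limited chondrogenesis as a finding and judge any further treatments in pellets.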